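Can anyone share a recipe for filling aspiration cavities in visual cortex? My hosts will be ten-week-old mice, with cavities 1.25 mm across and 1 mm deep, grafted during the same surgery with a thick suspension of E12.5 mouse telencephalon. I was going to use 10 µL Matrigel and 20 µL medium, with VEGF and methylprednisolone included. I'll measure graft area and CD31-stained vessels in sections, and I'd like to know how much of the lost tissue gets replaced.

**Best answer:** Change that to 10 µL Matrigel and 40 µL medium. Your planned 1:2 makes a firmer gel, but both it and 1:3 often leave spaces between graft and host, and the grafts vary more in size than at 1:4. You also get more graft at 1:4 than at 1:3 or 1:5.

Perhaps the walls and crowded cells support a weak gel while its softness lets cells spread. Or perhaps richer mixes go in unevenly as they thicken, in which case colder tools and quicker work might help them. Neither account has been established.

Here is a procedure. The remaining numbers work, but others might work just as well.

1. Take up the cells in the chilled, supplemented 1:4 mix at approximately 500,000 per µL.
2. Let all bleeding stop.
3. Fill the hole. Its volume is π × 0.625² × 1, or 1.23 µL.
4. As fluid soaks into the neighboring tissue, top off with about 0.5 µL.
5. Give it 10–30 minutes to gel, then seal. Assess setting in the cavity with the cells in it. Should a low-protein lot stay runny there despite adequate warmth, time and hemostasis, use more Matrigel.

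Reports from different labs don't all agree, so put several mice on 1:4 and several on your 1:2, with the same lot, cell concentration, volume and technique. After two weeks, measure area, gaps and variability without knowing the groups. This identifies the better filler without explaining why it is better. Gaps with both recipes should send you back to bleeding, topping off and delivery temperature.

Compare your CD31 staining with the other hemisphere, since a full cavity can still be short of vessels. At 1:4, anticipate about half the normal density by four weeks, and 1:3 is low as well. A 1:5 group is worth adding if vessels matter most, although its benefit is uncertain. For tissue replacement, go with 1:4 unless your 1:2 holds its own in that comparison.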